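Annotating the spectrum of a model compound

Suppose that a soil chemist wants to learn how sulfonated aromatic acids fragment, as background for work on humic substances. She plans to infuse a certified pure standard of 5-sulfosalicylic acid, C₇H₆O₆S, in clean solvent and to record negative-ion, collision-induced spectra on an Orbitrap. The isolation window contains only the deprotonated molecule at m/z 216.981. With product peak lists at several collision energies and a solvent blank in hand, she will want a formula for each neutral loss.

Whether a formula should restrict the list of losses depends on how well that formula is known. In terrestrial dissolved organic matter, formulas are inferred from mass using a limited set of elements, and many ions are fragmented together. Some precursors there, notably CHOS ones, match losses containing P, Cl or F. The observation rests on slight evidence and has no settled cause, but it justifies searching those losses before filtering such data.

Here the material is a certified compound, alone in its window. Its composition is known independently of the spectrum, and an ion cannot lose atoms that it does not have. The conventional procedure therefore applies.

First, check the mass calibration, and set aside background signals that appear at similar intensity in the blank.

Second, write down the composition of the precursor ion, C₇H₅O₆S⁻. A neutral loss can contain at most seven carbon atoms, five hydrogen atoms, six oxygen atoms and one sulfur atom.

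Third, subtract each product m/z from the precursor m/z. List the compositions within those limits that fit the difference to the instrument's mass accuracy. Natural candidates include CO₂ at 43.9898 Da, SO₂ at 63.9619 Da and SO₃ at 79.9568 Da, along with CO₂ combined with either sulfur oxide.

Fourth, confirm that each product formula and its loss add up to the precursor. Follow the intensities across collision energies, since products of successive losses generally become more prominent as the energy rises.

Finally, leave any peak that fits no permitted composition unassigned. A numerical match to a chlorine-containing or phosphorus-containing loss would give no reason to revise a certified formula.

The chemist should filter the losses by the known composition and report the annotated spectrum under C₇H₆O₆S.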